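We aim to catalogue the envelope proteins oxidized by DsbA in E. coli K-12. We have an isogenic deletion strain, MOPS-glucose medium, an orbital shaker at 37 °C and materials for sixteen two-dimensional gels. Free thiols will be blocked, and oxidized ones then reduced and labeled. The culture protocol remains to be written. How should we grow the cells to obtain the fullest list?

Your list will rest on whether an end state survives the loss of one thing that produces it. Where two things each suffice, taking away either makes it seem irrelevant. The adhesion protein vinculin, for instance, is held shut by two contacts. Weaken just one and it still fails to form droplets with its partner talin, although that contact really does restrain it.

Here the end state is a disulfide, and the second contributor is probably air. With plentiful oxygen, OmpA oxidizes without DsbA with a half-time of about five minutes, far shorter than a generation. Using the shaker alone would thus understate some substrates and omit others, however carefully you matched the flasks.

I recommend growing both strains under oxygen limitation, with an aerated pair beside them. Inoculate thinly, fill 15 mL screw-cap tubes completely, and seal them. Follow growth in spares. At OD600 0.4, or earlier if growth levels off, open each harvest tube and immediately add 1.8 mL to 200 µL of ice-cold 100% (w/v) TCA. Within each oxygen condition, shortlist spots whose label-to-protein ratio is reproducibly at least 1.5-fold higher in the wild type.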